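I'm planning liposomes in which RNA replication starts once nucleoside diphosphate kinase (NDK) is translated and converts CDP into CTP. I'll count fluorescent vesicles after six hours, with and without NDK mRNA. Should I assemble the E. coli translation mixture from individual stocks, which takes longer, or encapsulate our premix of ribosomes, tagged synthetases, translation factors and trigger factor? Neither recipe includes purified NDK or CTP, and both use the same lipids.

Notice that your starting materials come from an organism that makes the very thing you want to introduce. If some travels with them, introducing more does little. Binding proteins offer an example: they can fail to respond to their true ligand until thoroughly dialysed, probably because they left their host already loaded.

Your premix may likewise come loaded with NDK. In bulk reactions, that raises the background and conceals dependence on the gene. I'd suspect the same in liposomes, with control vesicles lighting up and your switch appearing useless. Comparing both mixtures in vesicles without NDK mRNA should settle it.

Use individual stocks, because they let you leave out trigger factor. It isn't essential for translation, and for unknown reasons its preparations can hold high NDK activity after stringent repurification. Put the other tagged proteins through two affinity columns with high-salt, detergent washes. Wash the ribosomes twice in buffer containing 0.33 M KCl and 1% Triton X-100, then remove the detergent thoroughly before encapsulation. You'll probably lose some translation yield, so save a little premix for expression checks.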